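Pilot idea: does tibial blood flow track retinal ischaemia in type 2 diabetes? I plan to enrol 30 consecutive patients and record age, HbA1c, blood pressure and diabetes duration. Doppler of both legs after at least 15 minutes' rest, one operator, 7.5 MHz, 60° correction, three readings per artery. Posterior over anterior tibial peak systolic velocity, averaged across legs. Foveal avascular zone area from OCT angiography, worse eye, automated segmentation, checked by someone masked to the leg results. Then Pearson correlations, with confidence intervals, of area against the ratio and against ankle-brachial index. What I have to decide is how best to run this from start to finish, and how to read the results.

The main thing to weigh is arterial calcification, which can raise ankle-brachial index in diabetes despite poor perfusion. It could flatten that correlation, so I will report indices above 1.4 separately and add toe pressures if available. It does not remove the value of the velocity comparison, although the ratio describes the balance between two arteries and can stay normal if both deteriorate together. I will therefore keep the individual velocities and waveforms too.

Before enrolment, I will fix the ratio as the primary predictor and define the worse eye as the one with the larger avascular zone. Exclusions will cover previous leg revascularisation, macular oedema, recent retinal treatment and poor scans. Room temperature, Doppler sites, scan size and retinal layer will stay constant, with axial length correction where possible. Each patient contributes one point.

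I will inspect scatterplots before calculating Pearson correlations, and use Spearman as a check on outliers. Thirty patients allow only exploratory adjustment, one covariate at a time. A correlation must exceed roughly 0.36 in magnitude to reach significance, and an observed 0.4 has a 95% interval of roughly 0.05 to 0.66.

The pilot is worth running on this basis. A clear correlation would justify a larger study adjusted for age, duration, HbA1c and blood pressure, while a value near zero would argue against a strong relationship but leave a modest one open.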